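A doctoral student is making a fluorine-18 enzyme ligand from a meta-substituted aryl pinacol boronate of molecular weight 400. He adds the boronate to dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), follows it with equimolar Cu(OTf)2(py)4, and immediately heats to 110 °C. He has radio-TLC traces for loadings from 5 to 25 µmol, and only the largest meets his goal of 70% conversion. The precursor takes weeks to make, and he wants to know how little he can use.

A trace yields conversion as product counts divided by total counts. For activity to reach the product spot, copper must acquire fluoride, receive the aryl group from boron, and join the two. The proposed picture, which remains unproven, is that aryl transfer is easier once fluoride is already on copper.

By adding copper last, the student leaves no interval for that complex to form first. More boronate can partly make up the loss, so his traces show only the loading required by that order. Giving copper and fluoride time together can about double conversion when precursor is scarce. The procedure therefore fixes the order before minimizing the amount.

1. Keep the reagents apart. Dissolve 7 × 400 / 1000 = 2.8 mg boronate in 300 µL DMA, and about 4.9 mg copper complex in another 100 µL.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and take it up in 200 µL n-butanol. This sets the final alcohol:DMA ratio at 1:2, and much less alcohol lowers conversion.
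3. **Stir the fluoride with the copper solution alone for five minutes at room temperature.** This is the decisive change.
4. Add the boronate, stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.
5. Repeat with and without the pre-stir several times. The evidence behind it is slight, five minutes is merely a working value, and it should not be expected to rescue a hindered ortho isomer.
6. Rebuild the loading curve with the pre-stir, lowering boronate and copper together while conversion exceeds 70%. Go higher only if 7 µmol still falls short.
7. Allow for decay by maximizing conversion × 2^(−t/109.7), where t is heating time in minutes. Five extra minutes must improve conversion by about 3% of its value to break even.
8. Establish identity by HPLC co-injection. Check resolution from an authentic sample of the protodeboronated arene, which could also bind the enzyme.

The lowest loading that passes reproducibly in step 6 answers his question.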